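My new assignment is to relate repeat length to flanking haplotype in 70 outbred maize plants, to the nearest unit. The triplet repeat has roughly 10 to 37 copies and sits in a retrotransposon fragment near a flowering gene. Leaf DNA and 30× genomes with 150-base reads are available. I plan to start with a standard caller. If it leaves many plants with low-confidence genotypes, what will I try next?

Nominal coverage counts every read touching a site, whereas a direct length measurement uses only those that bridge it. The two numbers drift apart as the site approaches the length of a read, especially if its edges are hard to map.

For 37 copies and ten anchoring bases per side, I expect only about two bridging reads, and retrotransposon flanks may cost me those. Relaxing the filters would add no evidence. Worse, a plant whose long allele leaves no trace could already be among my confident homozygotes, making its haplotype look too short.

I can't be sure that maize behaves this way. But at a human Alu-embedded triplet repeat, calls from 40× genomes can differ from long-read amplicons in most carriers of longer normal alleles, and sparse bridging is the probable reason.

My next move, then, is long-read amplicons from all 70 plants, confident or not, keeping the genomes for SNP haplotypes. I'll find unique primer sites beyond the element, note product sizes on a gel, and start at about 3,000 nanopore reads across the repeat per plant. Basecalling can shift counts at any depth, so I'll stick to one model and send a subset for capillary sizing before claiming single-unit accuracy. Plotting the old calls' signed errors against validated length should then show whether long alleles were the trouble.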